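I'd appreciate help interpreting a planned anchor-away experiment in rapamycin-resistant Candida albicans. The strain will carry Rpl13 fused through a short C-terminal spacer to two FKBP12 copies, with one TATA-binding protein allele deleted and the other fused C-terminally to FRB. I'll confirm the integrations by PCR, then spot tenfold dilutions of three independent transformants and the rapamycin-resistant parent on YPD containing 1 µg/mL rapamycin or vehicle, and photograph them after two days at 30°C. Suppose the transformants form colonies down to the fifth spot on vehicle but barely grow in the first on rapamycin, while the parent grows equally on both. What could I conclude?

The first consideration is whether the tags themselves make the cells sick. TATA-binding protein (TBP) is essential, its only remaining copy carries FRB, and a ribosomal protein is also modified. However, both fusions are present on the vehicle plate, where colonies reach the fifth spot. A modest defect might give smaller colonies than the parent, but it could not account for a roughly ten-thousandfold loss of growth that appears only with rapamycin.

A second possibility is ordinary rapamycin toxicity through TOR. The parent's equal growth on both plates shows that the background tolerates this dose. The engineering would have to restore nearly complete sensitivity in three independent transformants, which is unlikely with an established resistance mutation. Added FKBP12 could matter if resistance rested solely on loss of the native FKBP12, Rbp1, but a drug-resistant TOR1 allele, the usual basis for anchor-away, removes that concern.

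The result would therefore show that the tagged TBP supports growth and that rapamycin imposes a strong conditional growth block in the engineered strain. The likeliest explanation is the intended one: TBP is tethered to ribosomal subunits and drawn out of the nucleus, so anchor-away works for this target in Candida albicans. The plates do not measure how quickly or completely TBP leaves, or distinguish arrest from death. Those claims would need imaging of TBP and a washout experiment, respectively.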